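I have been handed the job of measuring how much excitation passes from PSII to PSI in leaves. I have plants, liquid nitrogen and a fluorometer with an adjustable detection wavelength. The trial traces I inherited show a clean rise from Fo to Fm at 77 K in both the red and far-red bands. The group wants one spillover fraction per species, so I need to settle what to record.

My first thought is to divide Fv/Fm at the PSI peak by Fv/Fm at 690 nm. But direct PSII light also rises during induction, and I would count it as transfer. Could I escape at 770 nm? No, PSII's smooth tail persists as PSI fades, so its share grows again. Above all, then, I need the Fv/Fm spectrum before choosing a channel.

1. I will give every leaf thirty minutes of weak far-red light. This sets State 1, which makes the tail clearer but also raises spillover relative to State 2.

2. For each species, I will measure R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm on fresh, matched, replicated discs, and record the Fm spectrum.

3. My PSI channel goes at the lowest R, probably near 750 nm.

4. To estimate the PSII share γ left there, I will fit R(λ) = γR690 + (1 − γ)RI over 730–780 nm, with γ = (a + bλ)/Fm(λ). Least squares gives a, b and RI, the ratio for pure PSI. Refitting with a gently curved, declining tail may move γ by a few hundredths.

5. I will check that the fit reproduces the trough, RI is below every measured R, and γ lies between zero and R/R690. I won't borrow a tail shape from isolated PSII particles, whose shoulder suits leaves poorly.

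6. I will report S = (R/R690 − γ)/(1 − γ), alongside its range for γ from 0 to 0.20. Intrinsic PSI fluorescence, Fm(1 − R/R690), needs no γ.

I am assuming pure PSII emission at 690 nm, wavelength-independent Fv/Fm for each photosystem, and constant intrinsic PSI fluorescence. My γ will be only a fitted estimate, and the trough is known from few species, so I will locate it again whenever the material or pretreatment changes. None of these numbers carries over to room temperature.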